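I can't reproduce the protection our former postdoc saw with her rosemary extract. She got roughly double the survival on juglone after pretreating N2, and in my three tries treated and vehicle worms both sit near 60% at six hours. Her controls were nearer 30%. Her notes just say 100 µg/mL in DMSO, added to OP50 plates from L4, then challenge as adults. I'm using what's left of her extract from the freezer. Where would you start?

I'd start with the juglone challenge. Your controls survive twice as well as hers, so your conditions are milder or your worms more resistant, which could mask protection. Still, 60% leaves room to see a benefit, making degraded extract a close second. I'd work in this order:

- Get the controls back to 30%. Juglone loses potency within hours in plates or solution, so dissolve it fresh, protect it from light and fix the interval before use. Try roughly 1, 1.5 and 2 times your current dose on synchronized day 1 adults, scoring every two hours. Replace the powder if killing stays weak. Also ask how old her adults were, since juglone resistance can rise from day 1 to about day 3. That pattern varies between labs, so check by running days 1, 2 and 3 together at your current dose.
- With dose and age fixed, compare vehicle, her extract and a fresh batch made the same way. Carnosic acid, a major rosemary antioxidant, degrades in solution. Bring her tube to room temperature and vortex it first, in case material has precipitated. Include daf-2 worms to show the assay detects resistance.
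- If neither extract works, vary the pretreatment. Try 24 versus 48 hours, each with vehicle controls of the same age, and live versus killed OP50, keeping DMSO matched. Ask her whether 100 µg/mL meant the concentration in the agar or in the solution spread on top, since those doses differ enormously.

If only fresh extract protects, blame storage and switch to single-use aliquots at −80°C. If nothing does across three runs while daf-2 resists, review her raw counts before investing more.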